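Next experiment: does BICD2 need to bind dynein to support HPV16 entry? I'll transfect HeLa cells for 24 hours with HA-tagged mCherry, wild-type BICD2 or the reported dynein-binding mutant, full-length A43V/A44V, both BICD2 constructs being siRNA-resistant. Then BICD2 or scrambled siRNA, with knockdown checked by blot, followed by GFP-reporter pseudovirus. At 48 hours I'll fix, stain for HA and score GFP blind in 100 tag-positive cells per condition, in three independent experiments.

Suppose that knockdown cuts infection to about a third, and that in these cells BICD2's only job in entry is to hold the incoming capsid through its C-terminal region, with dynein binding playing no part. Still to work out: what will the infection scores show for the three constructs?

The A43V/A44V substitutions lie in the N-terminal coiled coil, far from the C-terminal region that holds the capsid. The mutant should therefore retain cargo binding and dimerization, which is all that the supposed role requires.

One risk is that expression fades. Allowing roughly two days for knockdown, scoring falls about five days after transfection, or four to five divisions, diluting plasmid some 15- to 30-fold. However, entry occurs earlier, when expression is higher, and cells still visibly HA-positive at fixation probably had enough protein then. Dilution should mainly reduce the number of scorable cells.

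Conversely, excess BICD2 might sequester capsids or disturb transport. To erase rescue, this would have to inhibit infection about threefold. Full-length BICD2 is largely autoinhibited, making that unlikely at moderate expression, and the scrambled controls would reveal it.

Wild-type and mutant BICD2 should therefore both rescue, to a similar extent, while mCherry should not. If roughly 30 of 100 cells are GFP-positive with scrambled siRNA, knockdown should give about 10 with mCherry and about 25 to 30 with either BICD2 construct. Counting error on 300 pooled cells is roughly two to three percentage points, well below that gap. The scores would correctly indicate that dynein binding is dispensable.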